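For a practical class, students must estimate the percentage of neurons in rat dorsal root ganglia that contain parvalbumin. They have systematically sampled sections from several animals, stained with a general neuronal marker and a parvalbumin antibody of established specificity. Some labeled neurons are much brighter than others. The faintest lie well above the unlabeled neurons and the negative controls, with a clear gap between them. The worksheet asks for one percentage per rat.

**When would uneven brightness call for a second antibody?**

It would if students were ranking protein levels across cell types, because even a specific antibody may detect its target better in some types than others.

**Could that alter this answer?**

No. The task is a count, and even the faintest labeled neurons are clearly detectable. Reordering the positive cells leaves their number unchanged.

**How should the class proceed?**

Use the existing stain and place the threshold in the gap. For each rat, divide positive neurons by all neurons counted and multiply by 100.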